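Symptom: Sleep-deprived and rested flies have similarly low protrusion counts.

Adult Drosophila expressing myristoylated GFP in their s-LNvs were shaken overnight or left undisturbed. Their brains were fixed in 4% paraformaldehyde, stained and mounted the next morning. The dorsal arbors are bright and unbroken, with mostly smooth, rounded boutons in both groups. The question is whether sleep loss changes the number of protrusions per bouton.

Likely cause: These boutons bear many fine filopodia in life and lose them on fixation, although the branches remain intact. Similar counts therefore leave your question open. Brighter staining and sharper optics cannot recover the missing structures, and stronger fixative is not a dependable cure.

Remedy: Repeat the experiment without fixing.

1. Use one reporter stock and check that the shaker does not warm the flies. Both membrane labels and temperature may affect remodelling.
2. Alternate deprived and rested flies within the same short morning window.
3. Dissect one brain gently in saline and stick it to poly-lysine glass, posterior side facing the lens. Add no detergent or mountant.
4. Capture GFP fluorescence at once with fast, low-power stacks, ideally within 15 minutes.
5. Score filopodia blind, per bouton and per terminal, and compare per-brain values.

Checks: The time limit is only a starting point, so rescan a few brains to learn when beading or swelling starts. Counts should not follow delay or brightness. Before returning to any fixative, divide fixed by live counts for the same terminals in both groups.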